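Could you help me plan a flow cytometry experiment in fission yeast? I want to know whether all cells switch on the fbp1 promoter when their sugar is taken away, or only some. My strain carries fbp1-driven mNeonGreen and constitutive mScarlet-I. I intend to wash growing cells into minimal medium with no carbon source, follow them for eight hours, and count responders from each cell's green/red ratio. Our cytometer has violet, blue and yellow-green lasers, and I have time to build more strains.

Rebuild the reporter first, with mScarlet-I as the readout and forward scatter as the denominator.

In budding yeast, glucose withdrawal strongly acidifies only some cells. Although the commonly quoted pKa values of your two proteins are similar, those reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. The fluorescent fraction is approximately 1 / (1 + 10^(pKa − pH)), so at pH 5 about 30% of green and 90% of red would remain. That threefold drop in the ratio is only an estimate, but it shows how a fully induced cell could be counted as a nonresponder. Whether fission yeast splits in the same way is uncertain, and steps 3 and 4 will tell you.

1. Put mScarlet-I behind fbp1. Confirm induction with a standard low-glucose treatment, since a new fluorophore can change a reporter's performance.
2. Exclude doublets and dividing cells. For each remaining cell, divide red fluorescence height by forward-scatter height (FSC-H). Size is a useful but imperfect stand-in for general expression.
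3. Take constitutive controls for both proteins through the same wash. Check that red correlates with FSC-H in these rod-shaped cells and that red/FSC-H has one peak. If constitutive green splits, a similar split in your original strain is no evidence of promoter switching.
4. Add pHluorin2 to the red reporter strain, keeping it out of any mNeonGreen strain because their spectra overlap. Divide its violet-excited by its blue-excited green emission. Lower values mean more acidic cells.
5. Sample at about four and eight hours. Fit a two-component Gaussian mixture to the pH signal and, if distinct groups appear, compare their red/FSC-H. Interpret only differences that persist in this readout, allowing that the groups may also differ in growth.

Simply swapping the colors will not help, because a dimmed green denominator makes acidic cells read falsely high.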